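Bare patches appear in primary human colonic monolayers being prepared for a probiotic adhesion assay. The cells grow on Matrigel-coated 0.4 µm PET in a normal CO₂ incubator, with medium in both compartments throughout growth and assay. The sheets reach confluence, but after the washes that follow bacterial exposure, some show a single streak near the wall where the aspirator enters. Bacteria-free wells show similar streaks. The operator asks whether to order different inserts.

Keep the current inserts. The support becomes a concern when static, basally fed colonic sheets are held at an anaerobic air-liquid interface, particularly with bacteria. Those conditions call for 8 µm PET carrying an anchored, dried collagen film. These cultures remain submerged in an ordinary incubator, where Matrigel-coated 0.4 µm PET is suitable.

The likely cause is mechanical damage. A streak at the aspiration site, present with or without bacteria, points to tip contact or strong suction.

1. Photograph each whole membrane immediately before and after washing to establish when the gap appears.
2. Replace vacuum aspiration with a hand pipette. Tilt the plate and keep the tip against the wall, clear of the cells.
3. Add warm wash solution slowly down the side, using a buffer containing calcium and magnesium.
4. Handle a few inserts at a time so that none dries out.
5. Exclude scratched inserts, since bacteria can stick to exposed coating and distort the count.

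If gently washed sheets remain continuous, proceed with the adhesion assay as planned.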